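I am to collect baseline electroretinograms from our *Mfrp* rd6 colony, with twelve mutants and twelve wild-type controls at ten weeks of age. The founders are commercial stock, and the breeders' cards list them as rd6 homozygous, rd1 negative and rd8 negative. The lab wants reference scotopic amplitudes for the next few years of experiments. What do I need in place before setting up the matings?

I need to Sanger sequence *Pde6b* exon 13 in every breeder before I pair anything. I will read c.1678C>T, the rd10 mutation, on the coding strand and keep only C/C animals. Commercial rd6 colonies can harbor this allele, and "rd1 negative" on a card only tells me about exon 7.

If I paired two carriers, about a quarter of their pups would be homozygous. Those mice would lose the outer nuclear layer by six weeks and give flat scotopic traces on my recording day. I would either blame my electrodes or build an exaggerated deficit into our reference values.

Could I just look at the eyes? Fundus spots appear either way. Optical coherence tomography at four and six weeks would find homozygous pups, but it would not pick out carriers.

If a breeder reads C/T or T/T, I will first try swapping in a tested C/C mouse, with an outcross as my other option, and recheck our older recordings for inflated severity. I will then record the baseline from offspring of C/C parents.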